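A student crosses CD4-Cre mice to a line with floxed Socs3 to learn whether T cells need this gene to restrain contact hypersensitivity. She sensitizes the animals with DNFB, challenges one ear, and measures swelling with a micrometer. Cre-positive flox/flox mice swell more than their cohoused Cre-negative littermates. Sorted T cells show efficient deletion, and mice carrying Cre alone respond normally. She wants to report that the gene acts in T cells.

**When would littermate controls fail in such an experiment?**

They fail when the driver also deletes in skin. The OX40 (Tnfrsf4) Cre knock-in recombines extensively in healthy epidermis and hair follicles, so it calls for marrow chimeras or T cell transfer into Cre-negative hosts.

**Does that apply to her mice?**

It does not. She used CD4-Cre, and the epidermal activity is a property of the OX40 line.

**How should she proceed?**

She should compare the intact littermates as planned and attribute the extra swelling to deletion in T cells, including both CD4 and CD8 subsets.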